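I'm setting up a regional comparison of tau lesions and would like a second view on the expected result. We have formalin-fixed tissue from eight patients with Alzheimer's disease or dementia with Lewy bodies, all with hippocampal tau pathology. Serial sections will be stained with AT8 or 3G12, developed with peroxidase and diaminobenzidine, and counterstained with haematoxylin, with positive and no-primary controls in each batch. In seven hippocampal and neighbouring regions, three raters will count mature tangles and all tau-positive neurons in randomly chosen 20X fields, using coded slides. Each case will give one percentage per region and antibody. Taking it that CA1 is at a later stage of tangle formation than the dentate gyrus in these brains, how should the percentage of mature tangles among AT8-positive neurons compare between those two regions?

AT8 labels both diffuse pretangles and mature intracellular tangles, so the percentage reflects how far the labelled neurons have progressed. A later-stage region should contain proportionally more compact, fibrillar inclusions.

Scoring by eye could shift borderline cells between categories. As a rough illustration, if CA1 had 50% mature tangles and the dentate gyrus 15%, rater differences of 5 to 10 points would leave the ordering intact. Erasing it would require a region-specific bias of about 35 points. Coding cannot hide the anatomy, and small granule cells are harder to classify, but the same three raters score both regions, and dense tangles usually differ clearly from granular staining. A bias that large is unlikely.

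The signal can also run out, because extracellular ghost tangles in advanced CA1 lose much of their AT8 reactivity. However, they leave both numerator and denominator, and surviving tangle-bearing neurons remain labelled, so this should at most narrow the gap. Sparse dentate labelling matters more for precision: with ten positive neurons, each shifts the result by ten points, and a case with none has no defined percentage.

The percentage of mature tangles among AT8-positive neurons should therefore be higher in CA1 than in the dentate gyrus, where pretangles should predominate.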